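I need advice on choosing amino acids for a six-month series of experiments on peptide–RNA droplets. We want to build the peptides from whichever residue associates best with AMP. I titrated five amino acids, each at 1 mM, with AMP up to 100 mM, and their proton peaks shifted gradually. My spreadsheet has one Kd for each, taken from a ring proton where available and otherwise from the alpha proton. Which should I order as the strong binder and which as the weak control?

Hold the order until you know whether your ranking depends on the protons you picked. Ring and alpha protons are not equivalent probes, and apparent constants within one amino acid can differ enough to change your purchase.

Start by extracting every resolved, nonexchanging proton's shifts, noting which parts of each molecule go unobserved. Fit each to δ = δ₀ + Δδmax·L/(Kd + L), with L the AMP concentration. Should Kd approach the amino acid concentration P, replace the fraction with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

Look for saturation, because straight lines give only Δδmax/Kd and cannot be ranked. Check pH, metal contamination and reference drift before believing an early plateau. Find unstable fits by refitting a few hundred times from different starting values, omitting a random point each time. Use replicates or a bootstrap for confidence intervals, since those refits understate the error.

Now comes the main decision. Plot each proton's log Kd against its largest shift change. If the values agree, or only small or nearly linear shifts stray, fit a common Kd for that amino acid and show the individual values around it. This lets the stronger signals count most. If large, saturating shifts conflict, keep separate apparent constants. Warning signs are systematic residuals in the common fit, or intervals for log Kd differences that exclude zero.

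Next, rank about 10,000 draws from the bootstrap distributions and tabulate each candidate's places. Repeat the ranking without each proton in turn, and choose a strong and weak pair whose order always holds. Record any reversal as probe-dependent, naming the proton.

Pooling has not been validated for amino acid–nucleotide binding, and the limited evidence does not say which probe is right. Confirm your pair with another experimental technique before committing six months.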